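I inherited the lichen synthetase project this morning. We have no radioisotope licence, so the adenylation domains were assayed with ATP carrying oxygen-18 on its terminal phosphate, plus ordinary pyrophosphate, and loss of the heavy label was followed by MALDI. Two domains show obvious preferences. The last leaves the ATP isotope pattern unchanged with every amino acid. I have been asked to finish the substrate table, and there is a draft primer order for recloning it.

I should run hydroxylamine trapping on the full panel before ordering primers. Our MALDI readout is still exchange, so it depends on reversal and could miss a functional domain. Trapping only needs the adenylate to form. I'll incubate enzyme, amino acid, ATP and magnesium with 150 mM hydroxylamine for 16 hours, develop with acidic ferric chloride, and compare absorbance at 540 nm with enzyme-free blanks. Then I'll check any hit by intact mass on a carrier-containing construct. About two equivalents of amino acid and ATP should keep repeated additions from obscuring the one-residue peak.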